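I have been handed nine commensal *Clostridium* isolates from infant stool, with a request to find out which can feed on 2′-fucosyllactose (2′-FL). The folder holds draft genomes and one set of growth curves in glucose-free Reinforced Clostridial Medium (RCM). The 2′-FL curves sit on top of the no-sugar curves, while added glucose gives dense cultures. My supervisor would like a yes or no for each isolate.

I cannot say no yet, however good glucose looks. Clostridia that seem indifferent to 2′-FL in RCM can consume it in yeast-Casitone medium. That knowledge rests on one species, so I will test mine in both, with and without 1% 2′-FL, for 48 hours. I will measure the remaining sugar and answer yes wherever depletion accompanies extra growth or fermentation.

For lingering negatives carrying a GH95 fucosidase, I will look for both a signal peptide and a fucosyllactose transporter before preparing more media. Finding either would keep the medium under suspicion.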